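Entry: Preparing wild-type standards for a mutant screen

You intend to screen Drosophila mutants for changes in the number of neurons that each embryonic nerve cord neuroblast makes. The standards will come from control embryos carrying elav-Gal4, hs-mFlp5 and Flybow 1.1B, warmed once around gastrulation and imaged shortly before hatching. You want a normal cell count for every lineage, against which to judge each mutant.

Risk: Six late-delaminating lineages (NB2-4, NB3-3, NB4-3, NB4-4, NB5-4, NB6-4) will give too few clones to set standards. Counts for early neuroblasts will also run low, because their first-born cells usually go unlabeled.

Remedy: For every genotype, keep the stage 5–8 group and give separate embryos one shock at stage 11 (37°C, 28 minutes). This recovers the six lineages, but the first-born cells stay missing. Compare mutants with controls shocked at the same stage, and use DiI labeling of single neuroectodermal cells wherever you need a full count.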